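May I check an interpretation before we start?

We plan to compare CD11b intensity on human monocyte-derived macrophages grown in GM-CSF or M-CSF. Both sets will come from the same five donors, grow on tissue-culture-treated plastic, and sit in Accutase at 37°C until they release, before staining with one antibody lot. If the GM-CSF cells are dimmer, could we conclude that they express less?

Not yet, because your cells are digested before being measured, for as long as each culture takes. Processing can pare away accessible material that then seems naturally scarce. Similarly, some proteins enter mitochondria less well after precipitation and urea treatment, probably having lost their helpers. Whichever of your cultures clings longer receives more enzyme exposure, so adhesion could masquerade as expression.

On mouse GM-CSF macrophages, warm Accutase lowers CD11b staining, probably by proteolysis, while ten minutes at room temperature leaves it comparable to EDTA. For human cells this is a suspicion to test. Give both cultures ten minutes on the bench, gently scrape the rest, and pool. Compare live cells with parallel dishes scraped after 15 minutes in EDTA on ice, and trust a difference that appears with both harvests.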